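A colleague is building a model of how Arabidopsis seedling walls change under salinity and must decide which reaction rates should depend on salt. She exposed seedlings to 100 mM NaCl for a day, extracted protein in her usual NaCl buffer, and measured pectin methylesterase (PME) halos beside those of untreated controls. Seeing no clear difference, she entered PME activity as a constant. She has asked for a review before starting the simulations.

The constant is not yet justified. Both samples were extracted in NaCl and assayed in one gel, so the ionic difference between the living seedlings was gone before measurement. Salt appears to accelerate the PME a seedling already has, and her model could therefore omit a real response.

She should repeat the extraction on three or more independent batches, substituting 500 mM KCl. The essential change is then to test every extract in gels containing different additions of NaCl, including zero and 100 mM. Each well needs 5 µg protein in a fixed volume, and each gel needs a boiled sample to reveal staining artifacts. The dose series matters because a gel buffered with 50 mM Na₂HPO₄ already holds about 100 mM sodium.

Next she should compare the seedlings' pectin on 2F4 dot blots at equal sugar loading. A stronger de-esterification signal after salt, weakened by co-treating plants with the PME inhibitor epigallocatechin gallate, would support a salt-dependent term. Its size should remain adjustable, since halos do not give rates inside a wall.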